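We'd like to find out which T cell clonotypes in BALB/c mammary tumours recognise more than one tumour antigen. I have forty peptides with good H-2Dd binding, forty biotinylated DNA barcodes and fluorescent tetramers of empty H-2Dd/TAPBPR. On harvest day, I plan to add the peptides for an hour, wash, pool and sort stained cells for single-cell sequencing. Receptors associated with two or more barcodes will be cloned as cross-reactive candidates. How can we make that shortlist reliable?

Your shortlist depends on each barcode staying paired with its peptide, so finish and check the library before harvest day.

An hour leaves TAPBPR on H-2Dd even when the peptide binds well. Because it is attached to the tetramer, it will follow your reagents through every wash and into the pool. There it can catalyse further exchange, potentially moving one peptide onto several barcodes and making a monospecific cell look cross-reactive. Incomplete loading also raises the concentration needed for half-maximal staining by a factor of about 2.5, so you could miss real but weak second specificities.

1. Set up forty separate reactions with peptide in tenfold molar excess over MHC monomer, and leave them overnight at 4 °C. This is the essential change. Don't count on warming them or adding more peptide to save time.
2. Make sure each barcode is attached before blocking. Then add a tenfold molar excess of biotin for one hour at room temperature.
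3. Give each reaction its own 100 kDa spin filter and wash with about 1,000 volumes of PBS.
4. Analyse every retentate by SDS-PAGE, including a control given no peptide. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should remain, while the TAPBPR band near 45–50 kDa should disappear. The timing has scant support across different peptides, so check all forty.
5. Where that band remains, confirm that the peptide binds, extend its incubation and wash again. Leave out anything that still fails.
6. Where you have cognate cells, titrate against refolded and irrelevant-peptide tetramers. Properly exchanged reagents may still have an EC50 two to three times the refolded value, yet generally stain well at 1 µg/mL.
7. Pool only the TAPBPR-free reagents, refrigerate at 4 °C and harvest within three weeks.

After sequencing, shortlist clonotypes whose cells consistently carry the same barcodes above background. Confirm each cloned receptor by staining with those tetramers individually.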